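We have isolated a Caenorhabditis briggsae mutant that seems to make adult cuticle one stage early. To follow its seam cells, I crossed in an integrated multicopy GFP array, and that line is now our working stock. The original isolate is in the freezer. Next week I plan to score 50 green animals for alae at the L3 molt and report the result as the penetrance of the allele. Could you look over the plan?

Thaw the original isolate first, because the allele's penetrance has to come from unmarked animals. In C. elegans lin-42 nulls, the standard seam marker scm::gfp can nearly erase precocious alae. The evidence is limited to one allele and one phenotype, so your array may be harmless, but you need to test it.

1. Hatch marked and unmarked mutant eggs onto food in parallel, at low density to avoid starvation.
2. Follow individuals through their molts to validate a landmark for the L3 molt.
3. Use DIC optics, which need no fluorescence, to score alae as absent, partial or complete.
4. Compare the strains with Fisher's exact test, once for any alae and once for complete alae. About 20 animals each will expose gross suppression. Estimating a fraction near 50% within ten percentage points takes about 100.

Normal seam counts or healthy wild-type carriers cannot replace this comparison, since neither tells you whether early alae have been lost. If the array shifts either fraction, keep the green line for counting cells and score alae in the original isolate.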